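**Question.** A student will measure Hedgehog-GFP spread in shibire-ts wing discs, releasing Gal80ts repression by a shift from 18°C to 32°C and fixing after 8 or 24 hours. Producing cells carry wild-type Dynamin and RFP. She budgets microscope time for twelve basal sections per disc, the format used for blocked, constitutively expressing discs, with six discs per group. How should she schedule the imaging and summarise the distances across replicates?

**Model answer.** An uncertain source boundary is the usual concern in distance measurements, but RFP marks it in every disc.

The budget, however, assumes that a distribution established over days predicts one created within hours. Long-running production leaves a reservoir, and a perturbation may mainly reveal how that reservoir behaves. Sampling designed around it can miss recent material, and replication merely repeats the omission.

Here the twelve sections come from discs that contain a gradient before endocytosis stops. Those discs accumulate Hedgehog on basal membranes, possibly through redistribution of existing protein or greater total dose. In hers, expression begins with the block, and the protein forms puncta with an apical bias and no basal membrane accumulation. Her counts would be too low, and her distances would describe a subset that might not represent the gradient.

Because expression history changes where Hedgehog lies, she should first recalculate her bookings for complete stacks, including the lumen, at about 0.5 µm intervals. A depth of 40 µm would need roughly eighty sections. She also needs time for uninduced, unblocked and constitutive controls, with the uninduced discs used to set detection thresholds.

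She should then measure each particle's shortest three-dimensional distance to the RFP source and divide binned counts by that disc's total before averaging. Groups should be compared by per-disc medians and 90th percentiles, calculated from particles at every depth.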